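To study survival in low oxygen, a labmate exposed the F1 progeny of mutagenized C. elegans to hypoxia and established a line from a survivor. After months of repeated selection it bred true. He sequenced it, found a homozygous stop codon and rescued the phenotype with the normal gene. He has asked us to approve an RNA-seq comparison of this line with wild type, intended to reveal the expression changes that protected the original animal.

New mutations in an F1 are ordinarily heterozygous, so the proposed samples do not have the original animal's genotype. That survivor may have carried two recessive loss-of-function alleles that protected it jointly. Repeated selection could then have fixed the one that works alone when homozygous, while its partner in an essential gene dropped out. True breeding and rescue cannot exclude this history, although it is sparsely documented.

The RNA-seq should wait. He should first sequence his oldest unbackcrossed freeze and the parent, keeping heterozygous coding and splice variants even if their read fractions are low or they are missing today. He can then map them and test every remaining candidate by RNAi under hypoxia, treating negatives as inconclusive.

He should also rebuild the stop allele in wild type. If one copy protects as the founder was protected, he can profile that heterozygote. Otherwise, he should expose many double and single heterozygotes to the original conditions, maintaining lethal alleles over balancers. If only a double survives, he should profile it alongside both singles and wild type.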